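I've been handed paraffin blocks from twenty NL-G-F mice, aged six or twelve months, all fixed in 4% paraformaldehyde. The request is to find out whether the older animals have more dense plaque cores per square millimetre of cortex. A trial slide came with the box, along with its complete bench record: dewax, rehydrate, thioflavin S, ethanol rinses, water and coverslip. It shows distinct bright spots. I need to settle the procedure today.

Knock-in brains in paraformaldehyde make me think about preservation. When such sections undergo formic acid retrieval and Aβ immunostaining, plaques can look falsely diffuse, and Aβ38 can smear or vanish. If I were describing those outlines, I would want Bouin's or Davidson's fixation and some paired hemispheres.

This record, though, goes straight from rehydration to thioflavin S. There is no formic acid and no antibody, and I am only counting dense cores. That is the very stain I would use as an independent check on a doubtful immunostain. These blocks will do.

I'll cut sections of equal thickness at matched cortical levels and follow the existing procedure, mixing both ages in each staining batch. After coding the slides, I'll image them at one exposure and apply the same intensity and size thresholds throughout, excluding vessels and folds. For each mouse, I'll divide the core count by the cortical area sampled, then compare ages with one value per animal. I'll report the result as dense-core density, since that is what the dye measures.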